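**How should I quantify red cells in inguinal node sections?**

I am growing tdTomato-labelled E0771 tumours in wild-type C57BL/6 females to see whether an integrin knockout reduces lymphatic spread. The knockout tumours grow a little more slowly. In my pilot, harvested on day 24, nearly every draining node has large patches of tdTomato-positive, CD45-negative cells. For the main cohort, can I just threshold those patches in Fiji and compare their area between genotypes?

**Accepted answer**

Thresholding tdTomato-positive, CD45-negative area is the usual choice, but it also counts follicular dendritic cells (FDCs). In mice with intact immunity, these cells hold tumour-derived tdTomato in B-cell follicles whether or not anything has metastasised. They are CD45-negative, have large nuclei and form connected networks, so a minimum cluster size won't help either. They can supply much of your red signal, making clean nodes look positive and your genotypes look alike.

Here is what I would do.

1. Harvest at a common primary tumour size, noting weight and days since implantation. On a fixed day, your knockout's slower growth could pass for reduced spread.
2. Fix the nodes and cut cryosections from at least three separated levels, or right through if you care about tiny deposits.
3. **Add CD21/35 for FDCs and IgD for follicle outlines** to DAPI and native tdTomato. Throw out lacy red signal that tracks CD21/35-bright networks. This is the change that matters most.
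4. Stain neighbouring sections for CD169 and LYVE-1 to show sinus macrophages and lymphatics, and ignore red specks inside macrophages.
5. With genotypes hidden, count only intact, nucleated, reporter-filled cells lacking those markers. Look first in the subcapsular sinus, and take confocal z-stacks near follicles. Don't filter on podoplanin, which metastatic cells can switch on.
6. Call each mouse positive or negative by a cutoff chosen beforehand. Percentage burden is 100 × summed confirmed tumour area / summed node area.

Afterwards, measure the red area on FDCs separately to see what thresholding would have added, and revisit any positive node with only follicular signal. Tumour-free mice have no tdTomato to deposit, so use mice carrying a poorly metastatic labelled line to see transferred protein. Swollen nodes and germinal centres don't prove spread.

This rests on limited evidence from one mammary model, without measured false-positive rates or optimal section spacing, so try the stains on your spare pilot sections first.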